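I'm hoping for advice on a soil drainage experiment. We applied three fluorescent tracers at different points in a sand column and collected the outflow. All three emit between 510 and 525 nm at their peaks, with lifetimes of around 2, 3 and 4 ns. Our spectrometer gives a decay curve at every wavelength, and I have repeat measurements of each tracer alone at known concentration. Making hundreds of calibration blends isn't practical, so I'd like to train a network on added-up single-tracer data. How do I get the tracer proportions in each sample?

Each tracer contributes photons according to its concentration and brightness, spread over wavelength by its spectrum and over time by its lifetime. Your outflow is approximately the sum of these contributions, but its spectrum will deviate a little. Since your tracers are so alike in color, that little can rival the differences between them. If you scale each matrix as a whole, the network can read the deviation as extra tracer, even after scoring almost perfectly on simulated blends.

Your most useful move is to level all the decays to one height and leave out the faint wavelengths, so that the network must use decay shape.

1. Make sure the references were measured in tracer-free outflow, and repeat them if necessary. The medium changes both brightness and lifetime.
2. Remove background and retain about 10 ns from each peak onward. Bins of 100 ps and 1 nm are reasonable.
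3. Match exposures and divide each reference by its concentration, giving P_k. Leave the brightness differences intact.
4. Generate M = Σ f_k P_k for proportions f_k covering every composition, shuffling the repeats. Leveling before this step would corrupt your labels.
5. Find where weak signal makes fitted lifetimes erratic between repeats, and exclude those wavelengths from every matrix. Leveled, they would mostly contribute noise.
6. Run a smooth polynomial through each matrix's own channel maxima to obtain A(λ). Take X(λ,t) = M(λ,t)/A(λ), so that each curve starts at about 1.
7. Flatten X and train, then process the outflow data the same way.

Experience with this approach is slim, so do mix a handful of real standards. Try both scalings on them and look for tracers wrongly reported near zero. Plot their spectra and channel lifetimes over the simulated equivalents, and get a second opinion from brightness-corrected phasors. Should you switch to tracers with distinct colors or closely matched lifetimes, keep the spectrum in the input.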